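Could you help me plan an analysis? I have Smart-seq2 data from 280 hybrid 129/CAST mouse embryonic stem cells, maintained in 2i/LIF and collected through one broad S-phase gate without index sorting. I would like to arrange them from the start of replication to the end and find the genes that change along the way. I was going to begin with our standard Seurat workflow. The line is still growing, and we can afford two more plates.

Spend those plates on reading DNA and RNA from the same cells, so that you can choose markers against measured replication. Progression genes overlap little between cell systems, making a borrowed list a poor substitute.

If you run CellCycleScoring, expect G1 to be your largest class, possibly more than half. You might anticipate only a quarter from scores scattered around zero, but the control genes are coarsely matched, and both scores can be negative in most cells. That alone triggers a G1 call, so keep those cells and do not blame your gate. The occasional S calls will probably be early S, and the G2/M calls late S.

1. Sort across the whole of S, record DNA content and include G1 control wells.
2. Lyse each cell in the presence of carboxylic acid magnetic beads. Chromatin stays on the beads, while the supernatant goes into full-length RNA-seq.
3. Amplify the DNA and aim for four million reads per cell.
4. Tally reads in 40–80 kb windows, enlarging them if counts are sparse. Correct with the G1 wells and call replicated windows using a two-state hidden Markov model.
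5. Drop X, abnormal chromosomes and blacklisted regions, then compute 100 × replicated windows / analyzed windows. Work with cells between 10% and 90%, as the ends of S are hard to tell apart.
6. Fit a generalized additive model of log expression on this value for every gene. Select those passing a 0.05 false discovery rate with TPM of 1 or more in at least 20% of cells. Plan on a few dozen markers.
7. Build a diffusion map from them and confirm that it follows replication.
8. Apply the markers to your original 280 cells, checking that Plk1 increases along the trajectory.

The evidence is too narrow to predict your exact mislabeling rate or to say whether species or cell type is responsible. Scoring the new plates will show you the rate. Use your panel only for ordering S-phase cells.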